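Laboratory stocks bring defects of their own, for which experiments get the blame. Vgat-FlpO mice, engineered for targeting inhibitory neurons, can have seizures after preparatory surgery even when no neurons are deliberately killed. The insertion may weaken inhibition, though that is unproven. Unless this background is measured, killing neurons seems to cause more epilepsy than it does.

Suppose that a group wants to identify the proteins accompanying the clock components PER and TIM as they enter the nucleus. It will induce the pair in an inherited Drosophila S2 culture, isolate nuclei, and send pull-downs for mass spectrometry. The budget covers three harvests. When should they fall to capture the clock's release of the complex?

This schedule would be set by a host whose baseline competence is unknown, so a weakness of the stock could be taken for the event under study. As seizures may belong to the mouse line, the wait for entry may belong to the culture, and the harvests would bracket a transport queue.

Some S2 sublines appear to lack sufficient importin α1, the adaptor that brings in TIM and with it PER. Entry is then late and partial. Extra importin leaves the fly's period unchanged, so this bottleneck need not be the clock's.

Before booking harvests, stain cells co-transfected with full-length importin α1 or empty vector, hourly from zero to four hours, then at six and eight. If importin shortens the lag, report that import capacity contributes, supplement the large cultures, and harvest before, during and after the new onset, which may precede two hours. Confirm any clock claim in pacemaker neurons.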